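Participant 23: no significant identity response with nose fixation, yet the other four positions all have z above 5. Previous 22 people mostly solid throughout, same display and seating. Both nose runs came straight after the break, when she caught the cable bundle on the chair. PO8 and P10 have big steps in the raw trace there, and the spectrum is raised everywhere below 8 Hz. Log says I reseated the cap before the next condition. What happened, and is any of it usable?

The cable tug almost certainly shifted the cap or broke contact at PO8 and P10. Steps spread energy across the low frequencies, right where the identity harmonics sit, so z collapses even if the response is there. The other four positions should be usable, and the nose result shouldn't be read as a fixation effect.

To see whether the nose runs can be rescued, I'd work through these:

- Inspect all channels before average referencing, which spreads the steps around. Steps nearly everywhere suggest that the reference or ground was disturbed too.
- Compare the 6 Hz scalp map with her good runs. A clear displacement suggests cap movement, which interpolation won't fix, although fixation also changes this map somewhat.
- If there are only a few steps, keep the clean stretches, cut to whole oddball cycles. Aim for at least 20 to 30 continuous seconds each, and trim her good conditions to match to see whether that much data gives a detectable response.
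- If the steps run throughout but only affect PO8 and P10, interpolate those, then re-reference. Expect an underestimate, since they are neighbours at the edge of the cap and probably carry her peak. Clean P8, PO7 and P9 data give a useful check when compared across all five conditions.

Judge the rescue by whether the noise floor returns to that of her other runs, regardless of whether z becomes significant. Also check that any runs from before the break resemble those after reseating.

My default would be to mark her nose condition as missing for a documented technical fault, keep the other four in a mixed model, and use any rescued version only as a sensitivity check. Leave her out of analyses of each person's best position, unless she can return to repeat the nose plus one good position as an anchor. Apply the same artefact rule to everyone.

For the remaining sessions, clip the bundle to the participant's shoulder with some slack, and check contact and live traces after every break.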